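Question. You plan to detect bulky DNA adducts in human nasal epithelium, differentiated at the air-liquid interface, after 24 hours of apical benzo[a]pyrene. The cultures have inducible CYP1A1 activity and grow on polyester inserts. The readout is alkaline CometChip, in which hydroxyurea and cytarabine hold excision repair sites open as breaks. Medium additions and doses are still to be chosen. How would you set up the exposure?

Model answer. Failure to activate benzo[a]pyrene is the usual concern, but these cultures have the key enzyme.

More important is that the controls must also receive active drugs. Whenever a reference condition produces the measured effect, the treatment appears smaller than it is. Psychologists meet this when inducing feelings of detachment: a supposedly neutral nature video, watched alone in dim light, produces some detachment itself. Here the inhibitors could fill control comets with broken DNA, so that genuine adducts are overlooked.

Differentiated bronchial cultures show raised control damage at the standard 1 mM hydroxyurea and 10 µM cytarabine, which their monolayers tolerate. The reason is unknown, so in nasal tissue this is a suspicion to test. I would centre a pilot on the bronchial choice of 0.25 mM and 2.5 µM, covering 0, 0.125, 0.25, 0.5 and 1 mM hydroxyurea at the same ratio. Each level gets vehicle and benzo[a]pyrene, initially 0.57 µg/cm². I would adopt a pair that reveals damage without being cytotoxic or lifting controls beyond 20–30% tail DNA.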